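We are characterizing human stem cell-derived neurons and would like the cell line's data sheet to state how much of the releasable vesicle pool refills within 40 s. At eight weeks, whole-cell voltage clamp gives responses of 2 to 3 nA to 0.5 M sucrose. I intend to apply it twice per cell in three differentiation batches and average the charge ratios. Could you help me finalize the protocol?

Add an access resistance measurement about 100 ms before each application: hyperpolarize by 5 mV and divide that voltage by the capacitive transient's peak. Sucrose exposure can raise this resistance, and at your amplitudes the lost driving force would make the second response understate recovery. It may roughly double, but that estimate is tentative and your cells could differ.

List both resistances on the data sheet, and call the average "relative charge recovery" instead of the amount refilled. Compare batches only after confirming similar amplitudes and resistance changes.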